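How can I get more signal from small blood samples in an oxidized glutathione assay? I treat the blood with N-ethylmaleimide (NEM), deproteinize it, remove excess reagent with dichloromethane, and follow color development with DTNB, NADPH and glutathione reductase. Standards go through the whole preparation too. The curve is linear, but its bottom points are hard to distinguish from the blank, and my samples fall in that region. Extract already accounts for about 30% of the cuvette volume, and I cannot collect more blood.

You can probably nearly double your signal by removing the NEM with 1-octanol. With that much extract in the cuvette, dichloromethane roughly halves reductase cycling, apparently because some stays dissolved in the water. Your matched standards keep the concentrations honest, but they cannot give back the lost rate. Don't switch to chloroform or ethyl acetate, which suppress it further.

Shake 150 µL of acid supernatant with 750 µL of octanol for two minutes, spin at 10,000 × g for 30 seconds, and throw away the top layer. Take care here, because you are used to the solvent sinking. Do this three times, which leaves under 1% of the NEM. Then neutralize and assay directly, with no drying step. Expect to keep around 95% of the uninhibited rate.

Continue processing your standards alongside the samples and subtracting the blank slope. These solvent effects have not been widely checked, so run one extracted standard beside the same concentration in plain buffer. Ideally, your lowest standard will now run at least three times as fast as the blank.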